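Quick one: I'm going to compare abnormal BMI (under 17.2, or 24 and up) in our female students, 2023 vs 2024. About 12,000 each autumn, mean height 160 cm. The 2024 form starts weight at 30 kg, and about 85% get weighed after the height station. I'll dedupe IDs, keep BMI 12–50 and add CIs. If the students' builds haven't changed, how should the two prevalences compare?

Let's imagine 2024 comes out worse despite clean IDs, plausible BMIs and tight intervals, and work backwards. Real weights under 35 kg and stray typos should be too rare to do that. But if the form is prefilled with 30 kg, as it sounds, the 15% who aren't weighed keep that value. That gives us about 1,800 false weights.

Would our screen remove them? At 160 cm, 30 kg gives a BMI of 11.7, which is dropped. At about 158 cm or shorter, it reaches 12 and passes as underweight. Assuming a height SD of 6 cm, roughly 37% get through, so we add about 670 false cases to 10,200 real records. That is about 6% of the retained data, against an interval of roughly one percentage point either way.

So we should expect 2024 to look about five points higher with no change in build, for example 25% against 20%, all from excess underweight. This assumes 2023 had no such default and that 30 kg isn't merely an entry limit. We should look for a spike at exactly 30.0 kg, set those weights to missing and recompute. The years should then agree, provided the unweighed students are otherwise typical.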